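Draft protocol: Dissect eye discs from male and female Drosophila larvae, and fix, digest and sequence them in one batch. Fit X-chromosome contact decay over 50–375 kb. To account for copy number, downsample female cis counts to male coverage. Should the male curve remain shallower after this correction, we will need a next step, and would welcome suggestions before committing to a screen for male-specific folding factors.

Comments: A batch effect would be most people's first suspect, but both sexes go through every stage together.

The correction treats two associated objects as though they were one object counted twice. When things are held together, however, each constrains the other, and thinning the data leaves that constraint intact.

Here the two female X chromosomes are paired, and they remain a paired sample at any depth. The male X folds alone. Polymer simulations predict that this is enough to give relatively more mid- and long-range contacts, probably because a single fibre is less stiff. The evidence is one model, but your screen could be chasing a difference that partly needs no male-specific factor.

If the gap survives downsampling, test pairing next:

1. Model the X as a self-avoiding, semiflexible chain of 10 kb beads labelled by chromatin state. Start with 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state attraction and 0.009 bp/nm³ density.
2. For the paired case, start homologs together and tether all active, 75% of Polycomb and 50% of other beads.
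3. Rerun with the copies apart and untethered, keeping all else fixed.
4. Count contacts within 160 nm over a few hundred trajectories, and fit the same distance range.
5. Compare simulated and measured shifts within each state, treating a shift shared by inactive chromatin as consistent with lost pairing.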